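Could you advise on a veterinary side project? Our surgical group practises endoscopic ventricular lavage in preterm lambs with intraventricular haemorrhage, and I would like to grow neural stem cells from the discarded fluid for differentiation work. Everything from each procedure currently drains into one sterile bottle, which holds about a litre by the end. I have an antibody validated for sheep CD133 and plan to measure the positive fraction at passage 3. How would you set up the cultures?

Change the collection so that the undiluted CSF never reaches that bottle. In human preterm infants, fluid taken before irrigation gives cultures over twice as rich in CD133-positive cells as lavage does, even after three passages. Your single bottle would probably sacrifice that advantage. The human evidence is thin, and both the advantage and the recipe need confirming in lambs.

1. Before irrigating, gently aspirate CSF from the outflow into a syringe, then cap and label it.
2. Collect the lavage afterwards, and keep the two apart throughout.
3. Pellet each promptly at 370 × g for 10 minutes, retaining the erythrocytes.
4. Plate on Matrigel in DMEM/F12 plus N2, B27, nonessential amino acids, antibiotics, EGF and FGF2 (both 20 ng/mL), LIF (10 ng/mL) and heparin (2 µg/mL).
5. Refeed at 24–48 hours, and passage at 12,000 cells/cm².
6. At passage 3, compare CD133 percentages within each lamb, and confirm SOX2 and nestin expression.

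Use the pre-irrigation cultures for differentiation unless your own pairs show that sheep behave differently.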